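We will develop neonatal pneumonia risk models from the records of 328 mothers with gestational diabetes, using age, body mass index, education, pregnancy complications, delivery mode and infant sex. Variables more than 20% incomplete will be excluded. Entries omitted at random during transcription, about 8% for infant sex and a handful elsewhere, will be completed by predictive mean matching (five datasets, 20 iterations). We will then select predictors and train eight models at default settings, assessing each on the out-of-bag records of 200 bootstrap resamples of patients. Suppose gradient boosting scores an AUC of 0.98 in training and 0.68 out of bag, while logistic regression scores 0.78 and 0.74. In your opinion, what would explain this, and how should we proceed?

The informative comparison is the drop from training to out-of-bag performance, which is 0.30 for gradient boosting and 0.04 for logistic regression. With 328 records, and fewer pneumonia cases still, default boosting has enough flexibility to memorise chance combinations of predictors. Each bootstrap sample also contains only about 63% of the distinct patients. Logistic regression estimates a few coefficients and has much less room to fit noise.

Could imputation have distorted the data enough to contribute? It affects about 26 entries for infant sex and a handful elsewhere. These were omitted at random, and predictive mean matching draws replacements from observed values, so the distributions should barely move. Even if half the imputed sexes were wrong, that would alter one predictor in about 4% of records, and both models receive the same data. It cannot account for this pattern, and the imputation plan can stay.

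The explanation is that gradient boosting is overfitting. Its 0.98 reflects memorisation, and the out-of-bag values are the ones to compare. Report both figures for all eight models, with the paired out-of-bag differences and their spread, repeating predictor selection within each resample. If you want to give boosting another chance, tune shallower trees and stronger regularisation inside the resampling. On these results, take logistic regression forward as the preferred of the two, describe its discrimination as moderate at about 0.74, check its calibration, and validate it in an independent cohort before clinical use.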